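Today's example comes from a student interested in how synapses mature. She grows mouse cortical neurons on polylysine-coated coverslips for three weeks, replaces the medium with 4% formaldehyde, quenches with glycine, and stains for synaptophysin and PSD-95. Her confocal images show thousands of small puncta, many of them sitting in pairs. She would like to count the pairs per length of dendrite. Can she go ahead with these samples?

Yes, she can. Ask where the material was when the fixative reached it.

Formaldehyde causes trouble when synaptosomes are floating in suspension. Free particles collide and clump, even with brief, cold fixation and a glycine quench, so a terminal can acquire a postsynaptic partner it never had in the brain. For that material you would fix with the amine crosslinker EGS, let the particles attach to positively charged glass, and test for remaining aggregates.

Her neurons, however, were growing on the coverslip when she fixed them. Each terminal was already held in place as part of an attached cell. There was no suspension of particles to clump, and so she has no reason to change fixative.

She should carry on in the ordinary way. She checks her antibody controls and channel alignment, sets thresholds and a pairing distance, and applies them consistently to every image. Then she counts the synaptophysin puncta apposed to PSD-95 along each traced dendrite and divides by its length, treating independent cultures as her replicates.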